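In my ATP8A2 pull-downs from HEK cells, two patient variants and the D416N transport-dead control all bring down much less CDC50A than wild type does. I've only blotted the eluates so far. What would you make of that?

My first guess is that you're recovering less ATP8A2, with CDC50A falling in proportion, so I wouldn't call this a binding defect yet. Don't assume D416N is neutral, though. Losing the phosphorylated aspartate can lower expression of both subunits in yeast Drs2p-Cdc50p and may weaken their association, but ATP8A2 may not behave the same way.

1. Quantify CDC50A relative to ATP8A2 in each eluate, using unsaturated exposures and a wild-type dilution series. A normal ratio means the recovered protein is assembling normally.

2. Blot both subunits in total lysate, cleared input and flow-through. Low total ATP8A2 suggests poor transfection or degradation, so try fresh, sequence-verified plasmids prepared together. Loss on clearing suggests aggregation or poor extraction, while excess in the flow-through points to capture.

3. If CDC50A is low in the inputs, check the cotransfection, keeping the plasmid ratio and total DNA constant. Its glycosylated smear is easier to quantify after PNGase F.

If the ratio stays low with matched inputs over three transfections, impaired folding or assembly becomes likely, particularly for the patient variants. Look for ER retention by immunofluorescence, and see whether a day at 30 °C improves recovery. If D416N also stays low, sequence the shared parent construct and try gentler solubilisation, such as CHAPS with added lipid. Also try E198Q in the DGET motif as your transport-dead control, since it blocks dephosphorylation instead and may preserve the complex better.

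Include a CDC50A-only pull-down for background, and titrate down the wild-type DNA so you can compare at equal bait levels.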